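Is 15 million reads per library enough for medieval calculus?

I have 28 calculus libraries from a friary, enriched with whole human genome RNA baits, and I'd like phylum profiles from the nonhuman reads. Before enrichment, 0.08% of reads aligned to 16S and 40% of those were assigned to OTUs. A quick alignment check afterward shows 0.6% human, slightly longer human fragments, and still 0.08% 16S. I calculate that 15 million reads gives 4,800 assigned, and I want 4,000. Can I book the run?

Accepted answer: Budget nearer 30 million. Whole human genome capture can cut the share of calculus 16S reads that get an OTU by about half, and your quick check stopped short of that stage. The loss can occur with human content under 1%, a steady 16S proportion, and longer human fragments. Nobody has established why.

Here is how I would proceed.

1. Redo the estimate as N × p × r. N is the 16S count after capture, p is your shotgun assignment rate, and r is the captured rate over the shotgun rate. Starting with r = 0.5, you get 12,000 × 0.40 × 0.5 = 2,400. Doubling the depth restores your 4,800. If you add dentin later, start at 0.15 to 0.3 and accept that it may be unusable.

2. Get your own r before paying, since it decides the bill. Put several libraries' reads from before and after enrichment through identical processing, including OTU picking. Log the 16S proportion and the assignment rate in separate columns. The starting factors have thin support, limited to a single round of one RNA-bait protocol, and are untested for mitochondrial or SNP capture.

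3. Look at duplication, which can climb by tens of times after capture. Extra depth won't help if it mostly rereads the same molecules.

4. If assignment has dropped, search the rejected reads for human matches, low complexity, and chimeras. Loose local alignment might admit material that OTU picking refuses, although that explanation is untested.

5. Pick your rarefaction depth from the assigned counts, and compare each pair at that depth.

The reads that do get assigned should give phylum proportions much like the shotgun ones, so your goal is reasonable. Genera, diversity measures, and functional profiles each need their own validation before you mix captured and shotgun data.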